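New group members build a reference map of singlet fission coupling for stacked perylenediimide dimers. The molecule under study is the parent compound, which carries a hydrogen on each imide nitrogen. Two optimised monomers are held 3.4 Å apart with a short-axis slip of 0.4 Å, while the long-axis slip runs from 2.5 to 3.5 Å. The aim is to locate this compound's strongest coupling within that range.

1. Use the molecule as it stands. At these slips, hydrogen caps can mislead when they replace chains lying over the neighbour's π core. The parent has no chains, so no contact is lost, and neither ethyl groups nor a truncation test is needed.
2. Obtain ground, excited singlet, triplet, cation and anion monomer wavefunctions with CASSCF(8,8). These are the building blocks of the dimer states.
3. At each slip, mix both charge-transfer configurations into the singlet excitations and separately into the triplet pair. This matters most here, as it typically increases the coupling about tenfold.
4. Evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), using Hamiltonian elements H and overlap S for the mixed singlet i and triplet pair f. The overlap terms correct for their nonorthogonality.
5. Do this for both exciton combinations, because the dark one can couple far more strongly.
6. Plot the magnitude of V against slip and report the maximum. The values can be compared directly, since each describes the complete molecule.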